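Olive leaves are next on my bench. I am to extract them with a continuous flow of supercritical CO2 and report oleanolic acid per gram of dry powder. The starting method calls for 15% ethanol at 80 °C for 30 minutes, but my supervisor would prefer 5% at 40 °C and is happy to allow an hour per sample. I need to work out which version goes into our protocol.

My first instinct is to let the extra half hour compensate. That assumes both settings are heading for the same total. For marigold faradiol esters, less ethanol or less heat lowers the plateau itself, and doubling a half-hour run gains only about a tenth. Results differ between labs, and weaker conditions sometimes nearly catch up, so I need to see how the mild setting behaves with these leaves.

I'll mix one batch of powder well. For each run, I'll pack 1 g with 1 g of diatomaceous earth into a 5 mL vessel, then extract at 15 MPa and 3 mL/min total flow.

I need four combinations: 5% and 15% ethanol, each at 40 and 80 °C. Modifier and temperature interact, so the cost of cutting ethanol at one temperature won't give me its cost at the other.

Every run will last 60 minutes, with a separate fraction for each ten minutes. I'll bring each fraction to a known volume and assay it by HPLC against oleanolic acid standards. Our light-scattering detector responds nonlinearly, so I'll calibrate across the range, including the dilute late fractions.

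Then I'll multiply concentration by volume, add the amounts successively, divide by leaf mass and plot against time. The most important stretch is the mild setting's own curve between 30 and 60 minutes. If it is still climbing, those three fractions show what I get for another half hour and another 90 mL of pumped fluid, and I can judge whether that is worth paying.

If it flattens low, the leaf matrix might be limiting release, or diffusion might just be very slow. I don't need to settle that, because either way I expect little from a practical extension. I'll then drop the hour-long proposal and write in the mildest combination that matches the starting method's yield, stopping where its curve flattens.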